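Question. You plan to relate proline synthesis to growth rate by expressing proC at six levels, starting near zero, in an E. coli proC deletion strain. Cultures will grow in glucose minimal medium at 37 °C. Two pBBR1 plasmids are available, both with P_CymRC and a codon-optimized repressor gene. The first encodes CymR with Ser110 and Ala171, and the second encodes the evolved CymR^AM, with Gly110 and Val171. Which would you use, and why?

Model answer. One candidate contains a regulator altered to perform better, but better performance has several meanings. This experiment needs a low floor and a gradual rise.

A switch that responds to less inducer can also be harder to keep off. Its substitutions need not lie in the DNA-binding domain to weaken repression, so their location offers no reassurance.

Here the sensitive switch is CymR^AM. It would supply extra ProC before any cumate was added, and crowd the remaining levels into a smaller span of doses. The lowest part of the curve, where the enzyme limits growth, could be missed, making growth seem less dependent on ProC than it is.

I would use the first plasmid. On pBBR1, even in E. coli, S110G and A171V raise uninduced expression and narrow the titration range. Keeping P_CymRC and the codon-optimized gene with both wild-type residues gives a tighter circuit than either the evolved or the canonical one. I would choose my six doses from a titration running from a few micromolar to about 200 µM, with a solvent-only control. Since some leak can remain, I would also compare uninduced growth with that of the deletion strain carrying an empty vector.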